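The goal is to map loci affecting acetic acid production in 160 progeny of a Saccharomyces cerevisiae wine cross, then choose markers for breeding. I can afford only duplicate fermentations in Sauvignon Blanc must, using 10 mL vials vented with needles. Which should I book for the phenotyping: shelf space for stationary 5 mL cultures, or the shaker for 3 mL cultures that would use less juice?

Mapping from duplicates needs tight replicates, which points to stationary 5 mL. Shaking that volume adds scatter and usually lowers acetic acid. Shaking 3 mL scatters most and pushes acetic acid and acetaldehyde far beyond wine levels despite ordinary mean CO2 curves, so my markers might be irrelevant to winemaking.

Because labs get differing results, I'll first ferment both parents all three ways, six vials each, comparing means, standard deviations and coefficients of variation. If stationary vials are tightest and both compounds are wine-like, I'm booking the shelf.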